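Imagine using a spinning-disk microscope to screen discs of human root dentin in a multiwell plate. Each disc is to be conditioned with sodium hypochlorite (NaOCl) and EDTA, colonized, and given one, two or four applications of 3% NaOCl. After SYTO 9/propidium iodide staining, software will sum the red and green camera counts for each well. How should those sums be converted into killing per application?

Start with the sources of light. Live cells contribute green, G, and dead cells contribute red, D. The desired fraction is f = D/(D + G).

However, root dentin exposed to NaOCl and EDTA stains red even when uninoculated. Any camera collects that contribution, B, along with the cells, so the software reports

F = (D + B)/(D + B + G).

Subtracting gives

F − f = BG/[(D + G)(D + B + G)].

The error is positive whenever background and survivors coexist. Frequent NaOCl use during preparation strengthens the background, so do not assume one B fits every application count.

First minimize B by conditioning without NaOCl: use saline, sonically activated 17% EDTA, then ultrapure water. Next estimate the B that treatment adds, using uninfected discs matched for application count, imaged area and settings. With R as measured red, the first correction to try is

f ≈ (R − B)/(R − B + G).

Give every application count its own uninfected wells, and use culture for any count at which bacterial red cannot be distinguished from those wells.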